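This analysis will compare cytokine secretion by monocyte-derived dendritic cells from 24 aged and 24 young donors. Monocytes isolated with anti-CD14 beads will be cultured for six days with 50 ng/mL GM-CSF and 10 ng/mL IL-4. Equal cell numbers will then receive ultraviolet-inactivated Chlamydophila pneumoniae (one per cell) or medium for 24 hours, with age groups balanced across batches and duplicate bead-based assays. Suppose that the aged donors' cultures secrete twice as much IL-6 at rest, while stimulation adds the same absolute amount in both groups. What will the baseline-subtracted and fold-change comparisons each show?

I first wonder what the preparation does besides making dendritic cells. Anti-CD14 beads engage an endotoxin co-receptor, plastic promotes activation, and six days of GM-CSF and IL-4 reshape cytokine output. These could blunt or exaggerate age differences relative to circulating dendritic cells. However, both groups receive the same handling, and the supposed result already describes the finished cultures. This limits extrapolation to blood without altering either calculation.

The bacterial preparation may carry host-cell debris that also stimulates IL-6, but that is included in the equal increment. Assay saturation could compress the higher readings, although dilution into the standard range readily prevents this.

If young cultures secrete B at rest and stimulation adds D, they go from B to B + D, while aged cultures go from 2B to 2B + D. Subtraction gives D for both, whereas the fold changes are 1 + D/B and 1 + D/(2B).

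I therefore expect no age difference after baseline subtraction, but a smaller fold change in aged donors. For illustration, 100 rising to 500 pg/mL is fivefold, while 200 rising to 600 is threefold, though both gain 400. I would report higher resting secretion with a preserved absolute response, since the lower ratio comes entirely from the higher baseline.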